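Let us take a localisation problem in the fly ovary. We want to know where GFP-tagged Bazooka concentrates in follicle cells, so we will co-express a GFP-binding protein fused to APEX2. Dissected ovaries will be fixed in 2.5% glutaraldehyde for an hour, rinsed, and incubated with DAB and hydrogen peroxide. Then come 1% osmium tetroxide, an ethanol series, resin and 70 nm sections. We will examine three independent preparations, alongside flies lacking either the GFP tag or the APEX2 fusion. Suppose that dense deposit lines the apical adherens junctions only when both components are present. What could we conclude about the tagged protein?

The first reagent I would question is glutaraldehyde, because it crosslinks the enzyme along with everything else. APEX2, however, retains useful activity after this kind of fixation, and the crosslinking helps hold both the probe and its product in place. Inactivation severe enough to matter would leave you with little or no deposit. Partial loss could hide a weak pool, but it would not create a junctional band. Follicle cells also lie near the surface of the egg chamber, so uneven reagent access is unlikely to single out their junctions.

DAB, peroxide and osmium can each contribute unwanted contrast. Endogenous haem enzymes oxidise DAB, and osmium darkens membranes, while adherens junctions already look fairly dense. Those effects would have to occur selectively in flies carrying both components to explain your result, yet your controls undergo the same chemistry. The flies without GFP also show that the probe does not collect there by itself. Some product may spread before precipitating, and ethanol and resin cause shrinkage, but these limit fine measurements without moving an insoluble deposit to a different part of the cell.

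The probe itself is present during life, so it could alter Bazooka's interactions. To mislead you, it would have to drive the protein to junctions where it otherwise does not concentrate. That is unlikely for a soluble binder with no junctional preference, and the position fits Bazooka's established distribution in epithelia. Comparing GFP fluorescence with and without the probe would readily reveal a gross shift.

You could conclude that GFP-tagged Bazooka concentrates at or immediately beside the apical adherens junctions of follicle cells. The deposit marks the neighbourhood of the tag, roughly to within tens of nanometres. It does not establish direct binding to a junctional component or exclude fainter pools elsewhere.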